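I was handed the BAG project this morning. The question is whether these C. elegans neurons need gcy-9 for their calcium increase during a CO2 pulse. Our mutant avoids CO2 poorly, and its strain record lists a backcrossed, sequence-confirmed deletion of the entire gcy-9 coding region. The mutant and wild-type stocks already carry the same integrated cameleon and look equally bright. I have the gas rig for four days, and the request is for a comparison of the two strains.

Do I need another allele? I would if this were a promoter mutation, since those can disrupt behavior while leaving function in the cell being imaged. A surviving response would then tell me little about requirement. Here the whole coding region is gone, so BAG cannot make any GCY-9. The two-strain comparison answers the question, and I will run it as requested.

1. I will grow both stocks together and pick young adults, aiming for 10–20 per genotype across the four days. I will alternate strains within each session.

2. I will log resting fluorescence as usual and choose one exposure that gives a clear, unsaturated signal in both channels. With equally bright stocks, the same settings should serve for everyone.

3. After a stable baseline, each animal will get three minutes of 3% CO2, followed by recovery, with oxygen held at 21%. Mock switches between identical gases will reveal any flow or movement artifacts.

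4. I will subtract background, take the YFP/CFP ratio, and calculate (Rf − R0)/R0. R0 will be the mean over the 30 seconds before onset, and Rf the mean over a window covering the calcium increase. I will fix that window from wild-type traces before opening the mutant files.

5. I will plot the full time courses and compare genotypes with one value per animal, reporting the difference and its confidence interval. I will also confirm that a normal response would stand well above the noise in the mutant recordings.

If the increase disappears, I will report that it requires gcy-9. If some remains, that portion occurs without GCY-9 and suggests another pathway. Showing that the gene acts within BAG itself would be a later job for cell-specific rescue. There are no crosses to set up for the present question, so I can start staging worms today.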